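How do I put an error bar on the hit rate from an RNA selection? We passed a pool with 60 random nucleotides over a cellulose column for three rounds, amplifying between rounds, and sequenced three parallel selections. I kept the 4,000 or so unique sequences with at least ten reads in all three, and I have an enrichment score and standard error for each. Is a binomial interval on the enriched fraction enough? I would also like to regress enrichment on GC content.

First find out how many independent sequences you have. Copying errors give a founder near-identical descendants, which can clear ten reads in all three selections. If one such family supplies a fifth of your rows, it distorts the fraction and slope and makes the interval too narrow. Calculate all pairwise edit distances, group by single linkage, and pick a cutoff from a range where the groups stop changing. Keep each group's most precisely measured RNA, regardless of its enrichment. Compute the fraction, binomial interval and regression from those representatives, and report both sequence and family totals.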